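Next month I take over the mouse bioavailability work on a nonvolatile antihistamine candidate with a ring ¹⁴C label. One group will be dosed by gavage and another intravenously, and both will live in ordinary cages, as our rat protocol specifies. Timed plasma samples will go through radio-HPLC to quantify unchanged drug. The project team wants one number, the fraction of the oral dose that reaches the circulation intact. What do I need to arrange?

Mice and a ring label make me think about breath. Mice can exhale a few percent of a nonvolatile compound's label as CO₂ when rats exhale almost none, which is what B6C3F1/N mice do with dithiobisbenzanilide. That matters when absorption is calculated by adding up recovered radioactivity, because the uncollected part drops out of the sum.

My number, though, comes from unchanged drug in plasma. I am not summing recovered label at any stage. A molecule that has been broken down to CO₂ is no longer parent drug, wherever and however that happened, and the plasma curves already reflect its loss. Counts from expired air would have no place in my equation.

So this is the usual calculation. I will find the area under the parent concentration curve (AUC) for each route and use:

F = (oral AUC / oral dose) / (intravenous AUC / intravenous dose).

I will book the ordinary cages and the radio-HPLC, take the scheduled plasma samples and report F from the two curves.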